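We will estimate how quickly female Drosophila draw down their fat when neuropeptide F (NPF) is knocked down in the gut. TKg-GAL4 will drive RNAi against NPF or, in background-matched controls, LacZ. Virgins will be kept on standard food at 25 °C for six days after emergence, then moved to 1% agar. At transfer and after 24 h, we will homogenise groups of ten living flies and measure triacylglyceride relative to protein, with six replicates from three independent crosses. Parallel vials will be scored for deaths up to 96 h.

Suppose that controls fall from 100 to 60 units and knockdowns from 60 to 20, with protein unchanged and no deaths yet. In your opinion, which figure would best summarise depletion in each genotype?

I start with triacylglyceride stored mainly in the fat body. On agar nothing replenishes it, so it is burned, exported as diacylglyceride or left in place. Whole-fly homogenates retain anything merely moved between tissues, and virgins should lose little in eggs over one day. No flies have died, so I am not selecting fatter survivors, and unchanged protein keeps my denominator steady.

Could the assay count something else? An enzymatic kit also reads free glycerol and partial glycerides, and eye pigment can add absorbance. A constant background would distort percentages but cancel on subtraction. It would have to change substantially, and differently between genotypes, to mislead me, which seems unlikely.

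Could the knockdowns have exhausted their accessible fat early, hiding a faster initial rate? That would require the remaining 20 units to be largely unusable. With a third of the signal left and no deaths, I doubt it, although a 12 h sample would check.

I would report the absolute loss, 40 units per 24 h in each genotype, alongside the starting values. The fractional losses, 40% and 67%, differ only because the starting stores differ. Knockdowns draw down fat at the same average rate from a smaller reserve, so I expect them to die sooner.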